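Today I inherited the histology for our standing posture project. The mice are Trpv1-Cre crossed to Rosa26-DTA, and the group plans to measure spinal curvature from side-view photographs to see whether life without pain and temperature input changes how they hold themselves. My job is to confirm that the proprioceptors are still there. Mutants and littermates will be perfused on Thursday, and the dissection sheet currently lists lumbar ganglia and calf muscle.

Whatever I count will reflect where Cre acted during development. Embryonic Trpv1 expression extends to some back muscle proprioceptors, which are molecularly distinct from limb ones and scarce in lumbar ganglia. Thursday's samples could therefore look healthy despite missing feedback from the spine. I'll add T6-T9 ganglia for parvalbumin counts, erector spinae for total innervated spindles and tendon organs, and cord for VGLUT1 boutons on median versus lateral column motor neurons. Only if the trunk measures also match littermates will I call the proprioceptors spared.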